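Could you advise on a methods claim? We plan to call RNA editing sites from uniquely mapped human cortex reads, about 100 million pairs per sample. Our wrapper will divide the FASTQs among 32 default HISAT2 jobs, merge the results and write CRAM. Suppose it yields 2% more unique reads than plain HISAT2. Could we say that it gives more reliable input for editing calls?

You would be judging reliability by the absence of competing answers, while giving each worker less data. When a search learns where to look from its own input, a less informed worker can seem more certain simply by overlooking alternatives.

That is probably what happens in HISAT2, where splice sites learned from earlier reads appear to open up further placements. A 2% gain is what splitting alone produces, and misplaced reads could supply mismatches that you would call as editing.

So you couldn't make that claim. Chunking makes some multimapped reads look unique, and slightly raises the mismatch rate. Check whether your gain is balanced by lost multimappers, compare mismatch rates, and match unique reads by name and mate to count changes of position. For the editing calls, use one or a few multithreaded processes, identically for every sample.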